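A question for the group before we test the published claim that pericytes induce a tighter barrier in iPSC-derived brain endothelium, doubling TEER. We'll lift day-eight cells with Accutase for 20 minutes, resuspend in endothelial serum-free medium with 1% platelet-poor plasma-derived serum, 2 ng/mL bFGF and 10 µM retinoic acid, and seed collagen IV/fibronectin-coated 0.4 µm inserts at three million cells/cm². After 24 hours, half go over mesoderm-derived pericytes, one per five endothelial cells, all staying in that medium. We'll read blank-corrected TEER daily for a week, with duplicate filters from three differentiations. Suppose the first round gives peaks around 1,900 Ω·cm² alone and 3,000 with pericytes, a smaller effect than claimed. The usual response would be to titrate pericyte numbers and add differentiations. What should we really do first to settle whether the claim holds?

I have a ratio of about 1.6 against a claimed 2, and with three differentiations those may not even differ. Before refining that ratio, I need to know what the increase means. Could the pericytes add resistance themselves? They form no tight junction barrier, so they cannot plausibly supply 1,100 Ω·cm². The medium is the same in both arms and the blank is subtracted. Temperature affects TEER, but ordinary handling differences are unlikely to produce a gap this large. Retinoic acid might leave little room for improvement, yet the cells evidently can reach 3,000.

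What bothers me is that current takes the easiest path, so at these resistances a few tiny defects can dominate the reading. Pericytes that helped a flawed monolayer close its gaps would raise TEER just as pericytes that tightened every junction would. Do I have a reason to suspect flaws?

The sheet has to rebuild itself after 20 minutes in Accutase, so any cells that attach or spread poorly could leave weak spots. Dissociated stem cell derivatives are often helped through that step with a ROCK inhibitor, and our medium has none. That makes replating a candidate, but I can't infer that freshly lifted cells need the help, especially when they reach 1,900.

That part comes only from experiment, and the evidence so far is slim. Replating without Y-27632 can roughly halve monoculture TEER even though the layer looks confluent, and pericytes can restore the loss while adding little to cells plated with it. This may vary between lines, so I need to see it in ours.

I would first split each of our three differentiations and seed at the present density with or without 10 µM Y-27632. At 24 hours I'd change both compartments to inhibitor-free medium, and only then move half of each set over pericytes at one to five, reading duplicate filters daily for a week. If the inhibitor alone brings monocultures up to the coculture level and pericytes add nothing further, our gain was rescue. If pericytes still raise TEER above a high, stable control, that supports induction, and that is the ratio I'd compare with two.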